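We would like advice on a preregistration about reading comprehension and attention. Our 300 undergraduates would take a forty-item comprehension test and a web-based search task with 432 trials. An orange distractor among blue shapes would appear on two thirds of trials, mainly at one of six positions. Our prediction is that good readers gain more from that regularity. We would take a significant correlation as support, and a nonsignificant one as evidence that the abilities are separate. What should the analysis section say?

Change the decision rule first. With this task, the sample will show learning while individual scores remain unreliable. A nonsignificant correlation could therefore occur even if the abilities were closely related, and a significant one could depend on a few students. Register the following sequence.

Define suppression (S) as response time when orange appears at an uncommon position minus response time when it appears at the common one. Define capture (C) as the uncommon-position time minus the time with no orange item. Comprehension is Y.

Next, commit to estimating all three reliabilities before interpreting any association. Average the half-score correlations over 5,000 random divisions of the trials or test items, applying the correction 2r/(1+r). Identify bivariate outliers by running the minimum covariance determinant on odd against even scores. Expect only about a third of suppression's reliability to remain without them, and capture's to fall too. Publish both sets of figures, as unusual students may really be unusual.

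Then state a stopping point. The largest correlation you can expect is √(reliability of S × reliability of Y), even for perfectly related abilities. Compare it with about .16, the correlation that 300 students can detect with 80% power.

For the case where reliability suffices, specify an adjustment for distractibility. Ordinarily S and C correlate near .6, and some of that must come from their containing the same mean. Assign half of each student's uncommon-position trials to S and the remainder to C, then compute (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)]. Make this unconditional on the size of rSC, because the noisier half-scores can mask true overlap. Describe anything remaining as partly adjusted for capture, without claiming that it must reflect learning.

Finally, register both outcomes. With adequate reliability, you will present raw and partial correlations together. With a ceiling too low for detection, you will declare the reading question unanswered and improve the measure, first testing whether extra trials raise its reliability.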